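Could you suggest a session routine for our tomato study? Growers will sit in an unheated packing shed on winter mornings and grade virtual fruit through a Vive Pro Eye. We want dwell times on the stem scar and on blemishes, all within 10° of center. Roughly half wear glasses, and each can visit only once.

Put your effort into fitting, because dismissing growers after one failed calibration could waste usable visits. From informal experience, cold first sessions are when glasses and headset lenses fog most. Glasses also tend to turn the bottom rubber flaps up over the tracker's illuminators, even when the fruit looks perfectly clear.

1. Warm the headset beforehand. There is no established duration, so check that both sets of lenses stay clear when worn.
2. Fold the flaps down and calibrate with glasses on, which generally succeeds.
3. If it fails, look for raised flaps and mist, reseat and repeat.
4. Give everyone head-fixed targets covering the fruit's positions and depths. Ignore the first 0.5 s of each, then take the mean and standard deviation of angular error over 1 s.

Expect larger and more variable errors with glasses despite this care, so include wearers when piloting blemish spacing. Where errors blur scar and blemish, refit and remeasure, then try the grower's own contacts or wider spacing. Start grading once the two can be distinguished.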